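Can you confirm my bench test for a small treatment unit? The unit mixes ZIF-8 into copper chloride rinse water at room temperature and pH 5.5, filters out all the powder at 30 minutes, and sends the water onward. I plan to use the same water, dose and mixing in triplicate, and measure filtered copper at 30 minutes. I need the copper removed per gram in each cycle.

Your plan fits the job. ZIF-8 left in copper solution can release some of its early catch, so equilibrium work needs its own check for a rebound, particularly as labs report differing outcomes. Your unit removes the powder at 30 minutes, so it cannot return copper to that water afterward.

Filter promptly, include a powder-free blank, and calculate uptake as the fall in concentration times volume, divided by initial powder mass. Use that number for each cycle, and call it 30-minute uptake rather than equilibrium capacity.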